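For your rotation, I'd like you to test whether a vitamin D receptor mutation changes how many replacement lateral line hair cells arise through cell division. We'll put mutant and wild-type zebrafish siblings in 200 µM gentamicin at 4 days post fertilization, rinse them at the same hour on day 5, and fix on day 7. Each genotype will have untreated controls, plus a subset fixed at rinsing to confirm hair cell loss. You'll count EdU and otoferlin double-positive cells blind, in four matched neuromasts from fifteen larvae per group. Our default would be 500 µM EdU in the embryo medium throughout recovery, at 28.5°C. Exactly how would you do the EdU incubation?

The aim is to label every replacement hair cell whose precursor replicated its DNA in response to injury. Adding EdU at the rinse achieves this only if the label reaches the neuromasts, remains available, and is present before those precursors finish S phase. Continuous immersion at 500 µM should satisfy the first two conditions. The third requires regeneration to wait until the gentamicin is removed.

However, the exposure lasts 24 hours, and 200 µM gentamicin kills many hair cells within the first few. Supporting cells proliferate strongly during the first day after such damage. A precursor could therefore finish S phase at hour 18, divide around the rinse, and produce two unlabeled hair cells. These would probably survive, because aminoglycoside entry depends largely on mechanotransduction, which newborn hair cells lack. If wild-type precursors respond promptly and mutant precursors respond late, the mutant could show more double-positive cells while actually producing fewer through division. Confirming hair cell loss at rinsing would not reveal this.

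Starting earlier also labels an extra day of normal growth, but the untreated controls show that background for each genotype. Longer exposure could cause some EdU toxicity, although both genotypes receive the same dose and a small pilot can check it. Dilution of the label through repeated divisions is no concern while EdU remains in the bath.

Missing the first wave of division is therefore the serious risk, and the incubation should begin on day 4. Add 500 µM EdU together with the gentamicin, rinse on day 5, and return the larvae immediately to fresh 500 µM EdU in embryo medium. Keep them at 28.5°C, renew the solution on day 6, and fix on day 7, giving untreated controls the same 72 hours of labeling and the same solvent concentration. Beforehand, confirm in a few injured larvae that this exposure leaves total regenerated hair cell numbers similar to those without EdU.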